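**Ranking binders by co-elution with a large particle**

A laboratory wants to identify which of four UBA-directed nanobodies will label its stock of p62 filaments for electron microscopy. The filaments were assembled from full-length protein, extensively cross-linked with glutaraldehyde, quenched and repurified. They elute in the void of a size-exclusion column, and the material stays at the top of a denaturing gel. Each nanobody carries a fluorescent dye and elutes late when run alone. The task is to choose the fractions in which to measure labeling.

Before choosing fractions, consider whether the particle can come apart. Native p62 filaments are held together by noncovalent contacts between PB1 domains. A nanobody at the distant UBA domain can disrupt them, shifting p62 later, toward the position of an assembly-defective mutant. This is established for only one nanobody, but it means that a void-only assay can miss binding to native filaments.

Here the subunits are covalently joined and do not separate even on a denaturing gel. A nanobody cannot release them, so the filaments will stay in the void and the ordinary co-elution assay is appropriate.

Incubate equal amounts of filament with each nanobody at the same concentration. Run each mixture, collect the void and measure its fluorescence. Subtract the signal from filaments alone and from the corresponding nanobody alone, then correct for the amount of dye per nanobody and for filament recovery. Include an unrelated labeled nanobody to measure nonspecific sticking. The candidate with the highest specific signal is the best choice for labeling this stock.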